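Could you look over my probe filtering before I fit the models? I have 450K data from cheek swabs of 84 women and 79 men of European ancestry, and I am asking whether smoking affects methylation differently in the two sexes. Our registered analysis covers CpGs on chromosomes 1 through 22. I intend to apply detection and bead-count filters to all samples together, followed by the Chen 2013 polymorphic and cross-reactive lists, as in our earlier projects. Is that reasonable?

Yes, go ahead. That polymorphic list causes trouble when X or Y probes enter an analysis, because it has no entries for them and so leaves them unscreened for variants. You are testing only chromosomes 1 through 22, which it does cover, so ordinary filtering is appropriate.

Run your normal sample quality and identity checks, then use the manifest to select the autosomal probes. Apply your detection and bead-count thresholds with the women and men pooled. Everyone carries these chromosomes, so a failed detection means the same thing in either group.

Next, remove the polymorphic probes at your usual allele frequency threshold, and then the cross-reactive probes. Some appear on both lists, so count each only once in your total. Record the list versions, the thresholds and the number removed at each step for your methods section.

You can then normalize as you normally do and fit the smoking-by-sex interaction with your registered covariates. Having sex in the model does not change which probes need filtering.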